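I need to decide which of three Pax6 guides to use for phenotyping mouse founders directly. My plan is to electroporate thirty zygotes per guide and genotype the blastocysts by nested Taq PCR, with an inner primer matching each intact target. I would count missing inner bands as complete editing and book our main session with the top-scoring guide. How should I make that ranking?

Calibrate each inner primer before counting. At 1.5 mM MgCl₂, small indels can still give bands, so your best guide could rank last. In mice, 0.8–1.0 mM suppresses most indels close to the cut. Raising the annealing temperature can work too, and since labs' findings differ, compare both. For each target, choose conditions where a sequenced one-base mutant reliably gives nothing but the same template containing 1% wild type gives a band. Then screen embryos with confirmed outer products, sequence the negatives, and book the guide yielding the largest fraction with only frameshift alleles.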